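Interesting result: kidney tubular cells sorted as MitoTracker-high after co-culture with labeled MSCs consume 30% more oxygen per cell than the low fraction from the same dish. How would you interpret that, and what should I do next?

Transferred mitochondria could be boosting respiration, but my first suspicion is that you sorted larger or mitochondria-rich cells, which take up more leaked dye and consume more oxygen anyway. Contaminating MSCs could also contribute.

- Start by exposing tubular cells alone to filtered medium from labeled MSCs, then sort equivalent high and low fractions. A similar 30% gap points to selection.
- If that medium stains them, try resting labeled MSCs in dye-free medium for about 24 hours and rewashing before co-culture, since leakage continues after rinsing. Repeat the control to check that's enough.
- Check sort purity with an independent MSC label, excluding doublets and dead cells.
- Normalize oxygen consumption to protein and citrate synthase activity, and use oligomycin and FCCP to compare ATP-linked and maximal respiration.

If the difference survives three independent co-cultures, repeat with mito-GFP MSCs and confirm internalization by imaging. Losing the benefit with respiration-deficient donors, despite similar uptake, would support a direct contribution from donor mitochondria.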